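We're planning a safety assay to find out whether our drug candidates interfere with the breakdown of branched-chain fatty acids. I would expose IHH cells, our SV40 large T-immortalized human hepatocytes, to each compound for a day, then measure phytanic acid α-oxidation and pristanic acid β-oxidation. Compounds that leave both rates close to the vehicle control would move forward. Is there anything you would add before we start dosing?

Make sure the untreated cells have α-oxidation to inhibit. IHH cells can lack PEX7, the receptor that brings phytanoyl-CoA hydroxylase and thiolase into peroxisomes. Their α-oxidation is then already so low that a real inhibitor could appear harmless, and reporting percentages of vehicle would hide the poor baseline. Your pristanic acid readout would give no warning, because that pathway is spared, as is catalase import. It isn't yet clear whether this is peculiar to one IHH-A5 stock, so examine your own.

Fix untreated IHH and HepG2 cells and stain both for peroxisomal thiolase and catalase. HepG2 imports thiolase, so it shows you the pattern to expect. Also measure absolute α-oxidation rates, per hour and per milligram of protein, in the two lines. Control skin fibroblasts are another suitable reference, although they are not liver cells.

Keep IHH for both readouts if both proteins are punctate and its α-oxidation holds up. If catalase is punctate but thiolase is spread through the cytosol, keep IHH only for pristanic acid and move the phytanic acid assay to HepG2.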